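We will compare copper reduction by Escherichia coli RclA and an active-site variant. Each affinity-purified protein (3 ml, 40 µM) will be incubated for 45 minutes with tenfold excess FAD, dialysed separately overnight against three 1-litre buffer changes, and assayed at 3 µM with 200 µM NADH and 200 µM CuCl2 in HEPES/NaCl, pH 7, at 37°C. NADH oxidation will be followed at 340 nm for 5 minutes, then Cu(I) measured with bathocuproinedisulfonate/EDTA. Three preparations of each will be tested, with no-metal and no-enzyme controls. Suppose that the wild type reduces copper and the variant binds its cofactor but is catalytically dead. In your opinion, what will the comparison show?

The main thing I would weigh is whether leftover FAD could carry electrons from NADH to copper and make your dead variant look active. You start with 400 µM FAD in 3 ml, and each litre of buffer dilutes the free pool about 330-fold at equilibrium. Even one complete exchange leaves only about 1.2 µM, which becomes roughly 0.1 µM when you dilute the protein into the assay. Three changes should leave far less, even with incomplete equilibration. NADH also reduces free FAD slowly without an enzyme, so mimicking RclA within five minutes would take far more than this carryover. Since the variant binds its cofactor, it should not release much either.

The other possibility is nonenzymatic copper reduction, particularly once bathocuproinedisulfonate is present to stabilise Cu(I). Adding EDTA with the indicator sequesters the remaining Cu(II) and largely suppresses that reaction, and your no-enzyme control measures what is left. Protein thiols might reduce a few micromolar copper in a single pass, but they cannot sustain NADH consumption without catalytic recycling.

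I expect the comparison to show a clear difference. The wild type should oxidise NADH faster with copper than without it and produce Cu(I) well above background. The variant should stay at or near the no-enzyme control in both readouts, despite being yellow with bound FAD. Do not expect exactly two Cu(I) per NADH from the wild type, because oxygen can consume electrons and reoxidise Cu(I). With that pattern across your three preparations, you can reasonably attribute copper reduction to RclA and conclude that the substitution abolishes catalysis without preventing cofactor binding.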